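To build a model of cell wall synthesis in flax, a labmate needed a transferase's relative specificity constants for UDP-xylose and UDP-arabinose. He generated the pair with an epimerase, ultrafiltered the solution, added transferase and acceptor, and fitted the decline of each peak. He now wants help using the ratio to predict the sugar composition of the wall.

That ratio is not ready for the model. Epimerase can pass a filter and convert an unused donor into the consumed one, so the model might incorporate a sugar that this enzyme never transfers. He should add fresh UDP-xylose to filtrate without transferase and watch for epimerisation over the whole assay time. Any activity must be removed another way and the check repeated. He should then identify which sugars actually reach the acceptor, and take his constants only from reactions shown to be free of interconversion.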